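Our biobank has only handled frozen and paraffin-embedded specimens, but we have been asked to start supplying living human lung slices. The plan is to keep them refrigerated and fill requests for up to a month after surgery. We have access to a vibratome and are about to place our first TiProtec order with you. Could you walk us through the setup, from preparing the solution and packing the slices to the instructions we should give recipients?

I'd launch with a 14-day limit and extend to a month after validation. For stock held longer, order TiProtec without its iron chelators, deferoxamine and LK 614. They protect many tissues from cold injury, but can leave lung slices severalfold less metabolically active by four weeks, which live/dead staining misses. Even without them, expect about half of fresh activity by then.

The cause is uncertain, and rinsing before warming may or may not help. Test both formulations in three donors at days 0, 7, 14, 21 and 28, checking Alamar Blue activity, viability, histology and a relevant response after rewarming as recipients will.

Prepare TiProtec aseptically following the supplied instructions, freshly adding the chelators only for stock used within 14 days. Check the shelf life after mixing before sizing your order, and add penicillin, streptomycin and amphotericin B.

Working under BSL-2 conditions, with consent covering living tissue, fill the lung with 2 to 3% low-melting agarose at 37 to 40 °C. Chill until set, cut at 300 to 500 µm and wash. Rest overnight in culture medium and measure baseline activity. Transfer to cold TiProtec, starting with 1 to 2 mL per slice, and hold at 2 to 8 °C. Pack one sealed tube per request so stock stays undisturbed. Ship nearly full tubes overnight in triple packaging with refrigerated gel packs and a logger, avoiding freezing.

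Tell recipients to refrigerate on arrival, then rinse and recover slices overnight in DMEM/F12 with antibiotics at 37 °C and 5% CO2. Include surgery, slicing and use-by dates, plus spares for a metabolic check, and ask them to match storage age and formulation across groups. For later requests, cryopreserve some slices in 10% DMSO at the outset.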